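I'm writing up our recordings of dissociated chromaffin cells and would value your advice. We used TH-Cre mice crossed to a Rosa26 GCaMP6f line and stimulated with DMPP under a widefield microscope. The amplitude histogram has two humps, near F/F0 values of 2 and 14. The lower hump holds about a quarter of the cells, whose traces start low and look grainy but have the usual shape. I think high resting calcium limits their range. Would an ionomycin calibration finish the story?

I would test for weak GCaMP expression first. At equal expression, high resting calcium makes a cell brighter before stimulation, and yours start dim. Together with their ordinary time course, that suggests they contain little indicator. TH-Cre can produce such cells even with a Rosa26 line, for reasons that are unknown.

F/F0 would correct for this if all the resting light came from GCaMP. But suppose the indicator gives G and the cell's autofluorescence gives A. For a true fold change R, you see 1 + (R − 1) × G/(G + A). Your 14 becomes 2 when GCaMP accounts for one thirteenth of the baseline. Ionomycin could mislead you further, because A inflates F0/Fmax in dim cells and makes resting calcium look high.

First, return to the unnormalized movies taken at matching settings, subtract cell-free background, and plot every peak ratio against its baseline. This is your most informative check.

Second, measure time to peak, half-width, noise and bleaching. If the lower hump is dim, noisy and fading but kinetically normal, expression is the leading explanation. Keep your resting calcium idea for any bright cells with small ratios, and pursue other physiology if baselines match or kinetics differ.

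Third, stain for GFP and tyrosine hydroxylase, and estimate A in cells lacking the reporter. These controls matter because the brightness relationship is thinly documented and the role of autofluorescence is still a hypothesis.

Fourth, regroup the cells by baseline brightness. Call them cells with high or low basal GCaMP fluorescence, consistent with differing expression, and list their counts, amplitudes and kinetics separately. Leave out any combined mean amplitude or claim of smaller calcium influx.

Finally, consider Sox10-Cre for your next cross, since it tends to label nearly all chromaffin cells. Look at several animals before committing, and watch for labeled glia if you move to slices.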